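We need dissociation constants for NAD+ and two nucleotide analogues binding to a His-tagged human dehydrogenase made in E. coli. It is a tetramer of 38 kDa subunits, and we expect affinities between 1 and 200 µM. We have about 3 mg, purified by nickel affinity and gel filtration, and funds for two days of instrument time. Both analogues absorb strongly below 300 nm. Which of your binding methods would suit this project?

I would use microscale thermophoresis (MST) with a red dye that binds the His tag. It covers your affinity range, avoids the analogues' UV absorbance and needs well under 1 mg.

Start with 50 nM protein, 25 nM dye and 16 twofold ligand dilutions from about 5 mM, in matched buffer with 0.05% Tween 20. Adjust the pH of the nucleotide stocks. Spend the first morning checking labelling, adsorption and NAD+ binding, then run triplicates and a dye-labelled His peptide control. If the tetramer might dissociate at this dilution, add unlabelled protein, keeping total sites below the Kd.

Isothermal titration calorimetry is the best alternative for Kd values below about 20 µM, and also gives stoichiometry. Your 3 mg is about 80 nmol of subunits, enough for roughly five small-cell runs at 50 µM, so save it for confirming the tightest binder. Tryptophan quenching would suffer from inner filter effects. If MST gives no signal, try displacing NADH while following its fluorescence with 340 nm excitation, measuring the NADH Kd first.

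Before booking, check A260/A280. A ratio well above 0.6 suggests copurified cofactor or nucleic acid, which could distort the affinities. Also check whether your enzyme needs its substrate bound first, in which case include a nonreactive substrate analogue.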